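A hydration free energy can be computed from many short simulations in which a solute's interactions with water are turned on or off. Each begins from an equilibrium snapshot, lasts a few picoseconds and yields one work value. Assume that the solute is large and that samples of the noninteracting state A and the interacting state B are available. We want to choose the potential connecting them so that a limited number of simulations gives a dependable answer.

Mean work exceeds the free-energy change when configurations trail equilibrium. Under linear soft-core coupling, water remains inside the solute too long, which shows up as an excessive ΔU = U_B−U_A.

Write the path as U = U_A + f(ΔU). Linear mixing has f = λΔU, whose zero curvature means that lagging configurations receive no extra coupling. Enveloping distribution sampling, applied alongside soft-core interactions, instead uses

f = −(kT/s) ln[1−λ + λexp(−s(ΔU−E)/kT)].

Differentiating gives

f′ = λ/[λ + (1−λ)exp(s(ΔU−E)/kT)] and f″ = −(s/kT)f′(1−f′).

The customary positive s gives negative curvature and can create barriers. Negative s gives positive curvature, like a spring drawing ΔU toward E. Moving that spring drives water out earlier, with less dissipation.

Accordingly, measure ΔU's end-state means μ and standard deviations σ, and choose E = (1−λ)μ_A + λμ_B. Scale the stiffness as s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), tuning α from −10 to reduce pilot dissipation.

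The moving offset contributes −f′dE to each work increment. Combine both directions with the Bennett acceptance ratio, then add E(1) to undo the endpoint shift. Small solutes and purely electrostatic changes gain little.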